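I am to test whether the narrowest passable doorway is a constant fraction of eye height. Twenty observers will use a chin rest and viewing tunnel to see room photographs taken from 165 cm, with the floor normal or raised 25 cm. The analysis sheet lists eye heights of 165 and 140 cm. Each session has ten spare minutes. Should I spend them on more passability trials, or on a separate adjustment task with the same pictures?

Head movement is the obvious worry, but the chin rest takes care of that. I am less happy with 165 and 140, which describe the apparatus and are being asked to describe an experience. Whenever I calculate a reference that someone else has to perceive, I risk both starting from the wrong value and overstating or understating how much I changed it.

My subtraction assumes that people put their eye level at the vanishing point and leave it there. For reasons nobody has established, they can place it well above or below, and it can climb with the floor, undoing a quarter to a half of the rise. My 25 cm might be experienced as 13 to 19. Width divided by geometric height would then increase, and I could reject scaling in people who scale perfectly. More trials would only make that misleading number more precise.

So the minutes go to adjustment. After the passability block, with posture unchanged, each person will move a thin line to their apparent eye level eight times per scene, half from the top and half from the bottom. I'll hold the doorway at 90 cm, shuffle the scenes and include a blank screen. Subjective height is H = hD/d, where h runs on screen from that scene's doorway base to the mean setting, D is simulated doorway distance and d is screen distance. Since subjective scaling is itself unproven, I'll report critical width over H alongside the geometric ratio.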